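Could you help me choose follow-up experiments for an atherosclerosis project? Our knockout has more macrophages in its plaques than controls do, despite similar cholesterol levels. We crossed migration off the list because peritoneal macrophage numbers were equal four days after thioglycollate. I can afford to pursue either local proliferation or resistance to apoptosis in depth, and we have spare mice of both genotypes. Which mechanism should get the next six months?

Put migration back on the list before choosing. A late peritoneal count reflects both recruitment and removal, so cells that do everything slowly could accumulate normally. Nobody knows how often this masks a defect, but poor departure could matter in your plaques. I would proceed as follows.

1. Establish that your lipopolysaccharide (LPS) batch produces a clear drop in control lavage macrophages. Estimate s, the standard deviation of natural-log counts, and set equivalence margins for both assays below.

2. Give 1 mL of 4% thioglycollate intraperitoneally. Four days later, randomly assign mice of each genotype to PBS or 1.25 µg LPS in 250 µL by the same route. Lavage after four hours, and determine absolute live F4/80-positive macrophage numbers with eosinophils gated out. This brief challenge is the essential addition.

3. Using geometric means, calculate R = LPS count / PBS count and Q = knockout R / control R. Obtain Q's confidence interval by exponentiating the interaction interval from a genotype-by-treatment model of log counts. Separate significance tests within each genotype will not do. Allow roughly 32s²/(ln Q)² mice per arm for 80% power.

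4. Run transwells however those counts turn out, with LPS-unexposed macrophages from about six mice per genotype. Load 100,000 cells in serum-free medium containing 0.5% BSA onto 5 µm filters, over either 10 ng/mL MCP-1 or medium alone. Count the lower face after 18 hours, comparing genotypes in each condition without baseline normalization.

5. If Q is convincingly above 1 and transwell movement is reduced, prioritize trafficking and test it in plaques themselves. If both intervals fall within your margins, use preliminary plaque staining to choose between proliferation and apoptosis. Any other outcome leaves migration open. For conflicting assays, examine viability and LPS-induced cytokines, or follow labeled cells to draining nodes, because sticking, clotting, and death also reduce recovery.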